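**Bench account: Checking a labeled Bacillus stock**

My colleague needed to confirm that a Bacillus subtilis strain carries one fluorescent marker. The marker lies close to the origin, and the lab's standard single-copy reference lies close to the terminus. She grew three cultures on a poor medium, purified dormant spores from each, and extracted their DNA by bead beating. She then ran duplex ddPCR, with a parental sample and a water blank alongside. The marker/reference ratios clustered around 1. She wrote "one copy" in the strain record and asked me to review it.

Her method is appropriate, and the entry can stand.

The map positions would matter if the DNA had come from replicating cells. Loci near the origin are copied first, so a single marker there can read roughly one and a half against a terminus gene. Slow growth on a poor medium would not exclude this, because the bias depends on replication time as a fraction of doubling time. For such samples, I would request a reference within about 10 kb of the marker and a wild-type measurement of the positional bias.

She extracted DNA from purified dormant spores, however. A B. subtilis spore contains a completed chromosome and is not replicating it. Origin and terminus are present in equal numbers, which makes the standard reference a valid denominator. This conclusion rests on the biology of spores. An old vegetative culture would not give the same assurance.

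The rest of the review follows the ordinary procedure.

1. Confirm that each well has enough accepted droplets, clearly separated clusters, and plenty of negatives in both channels.
2. Confirm that the blank is clean and that the parent gives reference signal without marker signal.
3. Calculate λ = −ln(negative droplets/total droplets) for each channel. This accounts for droplets that received more than one molecule.
4. Divide λ_marker by λ_reference in each well, and summarize the three independent preparations with their scatter.
5. Check that the resulting interval is consistent with one copy and excludes two.
6. Verify the integration by PCR across the whole locus or by sequencing, since a count does not establish where the marker is.

Provided those routine checks are in her file, I would sign off. She needs neither a new reference assay nor a correction factor. The record should name the reference gene and state that the DNA came from spores.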